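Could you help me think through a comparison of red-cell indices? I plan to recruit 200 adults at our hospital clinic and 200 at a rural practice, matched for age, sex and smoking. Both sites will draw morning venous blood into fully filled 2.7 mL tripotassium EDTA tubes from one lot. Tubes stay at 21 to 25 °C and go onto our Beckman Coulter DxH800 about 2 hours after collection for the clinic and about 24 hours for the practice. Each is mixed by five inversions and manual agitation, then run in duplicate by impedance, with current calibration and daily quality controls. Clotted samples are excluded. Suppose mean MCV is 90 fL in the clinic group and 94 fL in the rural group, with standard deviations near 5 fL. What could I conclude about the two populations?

The 4 fL gap is about eight times its standard error of 0.5 fL, so the samples clearly differ. The question is whether they differed when drawn. Impedance sizing and its reference intervals were established on fresh blood, and rely on each cell keeping roughly its circulating volume. Your 2-hour samples meet that condition. By 24 hours at room temperature, red cells have been consuming glucose and accumulating lactate, their ion balance has shifted, and they have taken up water.

To change your interpretation, this swelling need only account for a substantial part of 4 fL. A rough expectation after a day at 21 to 25 °C is 2 to 5 fL, depending on the analyser and conditions, so it could account for all of it. Every rural sample is old and every clinic sample fresh, so matching or statistical adjustment cannot separate site from storage. Daily controls won't reveal it either, because they contain stabilised cells and don't share your samples' history.

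Tripotassium EDTA also shrinks cells slightly, but full tubes from one lot make that initial effect essentially equal at both sites.

You therefore could not conclude that the rural population has larger red cells. The likeliest reading is that much or all of the gap is storage swelling, which would also raise calculated haematocrit and lower MCHC. Check MCH, since haemoglobin and red-cell count are stable over this period. Equal MCH with rural MCHC about 4% lower would point to water uptake, whereas truly larger cells would usually carry more haemoglobin. For a valid MCV comparison, run both groups within about 6 hours, or hold the clinic tubes for the same 24 hours under matching conditions, accepting inflated absolute values. Running 20 to 30 clinic samples at both 2 and 24 hours would measure the shift on your instrument.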